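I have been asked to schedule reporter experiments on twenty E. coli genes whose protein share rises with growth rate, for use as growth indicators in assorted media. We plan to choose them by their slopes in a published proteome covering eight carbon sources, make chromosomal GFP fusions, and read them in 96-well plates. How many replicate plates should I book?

The plate count assumes that the shortlist is sound, and the whole ranking comes through one source. Whatever is peculiar to a source stays constant within it, so its error bars can't reveal how far the ranking would move elsewhere. I remember this from NMR binding measurements: following a different proton on the same molecule can reverse an affinity order, for unknown reasons, and watching just one conceals the conflict.

My single proton is that proteome. Across several E. coli datasets, I should expect about half of genes to have slopes of inconsistent sign, probably through both measurement error and regulation specific to the conditions. I could end up carefully replicating reporters that dim when they should brighten.

So the booking waits for a new shortlist. I'll gather every wild-type, steady-state dataset spanning at least twofold in growth rate, and regress log copy fraction on growth rate within each. For genes present in most, I'll average the slopes with weights of 1/SE². Then I'll rebuild the ranking from about 100 random subsets of conditions at several sizes. If it is still shifting near full size, I'll budget for spare candidates before extra replicates.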